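Honey researchers naturally assume that activity removed by catalase, a peroxide-destroying enzyme, belongs to peroxide. However, catalase also blunts the antibacterial ingredient methylglyoxal, for unsettled reasons, so subtracting can give peroxide more credit than it has earned.

Similarly, cellular recycling is gauged from fluorescent spots that build up under an inhibitor. Lengthy treatment shifts counts even in mutants lacking that recycling, possibly through unrelated disturbances. Each measurement includes more than its intended target.

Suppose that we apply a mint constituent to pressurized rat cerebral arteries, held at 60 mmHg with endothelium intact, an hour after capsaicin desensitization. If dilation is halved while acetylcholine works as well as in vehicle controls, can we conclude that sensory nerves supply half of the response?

Assigning a share by elimination overcounts whenever a second contributor is eliminated too. Capsaicin takes catalase's place here, and endothelial nitric oxide (NO) may take methylglyoxal's, making half an overestimate.

In rat mesentery, calcitonin gene-related peptide released by capsaicin removes nearly all stimulated NO production within an hour, while prostanoids sustain acetylcholine relaxation. Cerebral arteries need their own check.

1. Compare acetylcholine relaxation after capsaicin and vehicle in 10 µM indomethacin and 70 mM KCl, confirming that an NO donor still works.
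2. Repeat the mint comparison with indomethacin and 100 µM nitro-L-arginine (at least 45 minutes), matching tone.
3. Claim a neural component if the difference persists. Otherwise, report only "capsaicin-sensitive" dilation.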